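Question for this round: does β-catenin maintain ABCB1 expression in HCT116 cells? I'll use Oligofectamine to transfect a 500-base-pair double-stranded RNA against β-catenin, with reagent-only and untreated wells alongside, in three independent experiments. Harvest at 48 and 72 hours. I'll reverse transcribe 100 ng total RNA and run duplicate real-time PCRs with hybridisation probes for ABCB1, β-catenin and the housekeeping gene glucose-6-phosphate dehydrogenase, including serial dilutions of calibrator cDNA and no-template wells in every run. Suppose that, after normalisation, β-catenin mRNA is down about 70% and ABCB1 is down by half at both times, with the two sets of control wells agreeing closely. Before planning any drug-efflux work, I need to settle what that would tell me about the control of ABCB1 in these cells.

If I imagine this conclusion turning out wrong, I look for what the treated wells received that neither control did. The lipid is covered, since reagent-only and untreated wells agree. The RNA itself is not. With a 21-nucleotide siRNA that would be a modest concern, but this duplex is 500 base pairs long, and HCT116 cells are human.

In mammalian somatic cells, cytoplasmic duplexes longer than about 30 base pairs trigger antiviral defences regardless of sequence. PKR inhibits translation, oligoadenylate synthetases activate RNase L to degrade RNA, and RIG-I and MDA5 induce interferon, often with growth arrest or apoptosis. Cancer lines can have weakened responses, but all these routes would have to be largely silent for this to be clean silencing, and I wouldn't expect that here. Over 48 to 72 hours, such stress can readily move transcripts two- or threefold, which is the size of both changes.

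Would normalisation rescue it? Only if glucose-6-phosphate dehydrogenase mRNA changed in step with the others, and transcripts differ in stability and stress regulation. Calibrator dilutions and no-template wells check only the PCR, while three experiments would simply reproduce the same response. Dicer may generate some functional siRNAs, but even the 70% fall in β-catenin cannot be assumed to be specific.

So I would conclude only that this long RNA lowers both transcripts relative to the reference, probably with a substantial nonspecific antiviral contribution. β-catenin/TCF control of ABCB1 is plausible, but this result wouldn't establish it. Before any efflux work, I would repeat with two or three independent 21-nucleotide siRNAs at low concentration and a matched non-targeting siRNA, checking β-catenin protein, AXIN2, viability, IFIT1 and a second reference gene. If ABCB1 still falls without a stress response, and ideally recovers with siRNA-resistant β-catenin, you can say that β-catenin helps maintain it.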